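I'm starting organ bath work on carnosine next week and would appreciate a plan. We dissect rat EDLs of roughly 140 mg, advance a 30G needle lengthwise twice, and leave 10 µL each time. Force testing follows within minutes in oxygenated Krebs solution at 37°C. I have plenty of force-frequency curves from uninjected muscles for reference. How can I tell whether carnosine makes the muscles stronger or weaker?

An isolated rat EDL loses about 30% of its maximal specific force from two such needle passes alone. That is many times what the needle's cross-section would predict, and your 20 µL of fluid, if saline, should add nothing measurable. Against your reference curves, even helpful carnosine could look damaging.

Begin with untreated, needle-only and vehicle muscles, keeping the time from dissection to testing equal. Standardize how many passes you make, how far they go and their direction. Include 100–200 Hz stimulation, because the injury may be invisible at 60 Hz and below.

Untreated muscles should match your records, while the other two groups should sit together near 70% of that level. This is a rough figure from sparse evidence, so let your pilot replace it. If vehicle falls well short of needle-only, review the formulation and volume. If both are too weak to use, try shortening or dropping a pass.

Then run carnosine alongside vehicle. Calculate its percentage effect as 100 × (carnosine force/vehicle force − 1), and show absolute specific force for every group.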